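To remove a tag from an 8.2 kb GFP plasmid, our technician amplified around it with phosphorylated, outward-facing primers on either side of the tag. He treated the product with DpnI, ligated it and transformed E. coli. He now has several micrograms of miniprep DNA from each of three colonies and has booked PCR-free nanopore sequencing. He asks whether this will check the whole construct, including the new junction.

It will. Primers hide variants when a PCR product is sequenced to learn what its original template contained. That is when an inward-facing pair about 130 bp apart, used with PrimeSTAR GXL, helps by supplying internal copies of the primer sites. Here the finished plasmids are being read without amplification. Any bases contributed by the cloning oligos, including synthesis errors, now belong to the molecules he wants to check. He should submit the minipreps as booked, align each consensus to the intended map and keep a clone that matches throughout.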